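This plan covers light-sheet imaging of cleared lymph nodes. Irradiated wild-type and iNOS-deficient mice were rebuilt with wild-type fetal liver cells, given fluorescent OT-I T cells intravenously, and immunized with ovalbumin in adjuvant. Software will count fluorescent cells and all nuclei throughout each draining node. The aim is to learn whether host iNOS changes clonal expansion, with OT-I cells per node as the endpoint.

Node enlargement will be assessed before the endpoint. Irradiated iNOS-deficient recipients may fail to trap lymphocytes despite normal trapping in intact knockouts, so sparse fluorescence could conceal enhanced division. Support for this is limited, and we will check it here.

Both recipient types and both unirradiated genotypes will include unimmunized animals. Within each, we will calculate the immunized-to-unimmunized ratio of geometric mean nuclei per node, with and without OT-I cells. Comparable ratios permit an expansion analysis, checked against the unirradiated mice. A ratio near one alongside enlarged controls leaves the host contribution undetermined.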